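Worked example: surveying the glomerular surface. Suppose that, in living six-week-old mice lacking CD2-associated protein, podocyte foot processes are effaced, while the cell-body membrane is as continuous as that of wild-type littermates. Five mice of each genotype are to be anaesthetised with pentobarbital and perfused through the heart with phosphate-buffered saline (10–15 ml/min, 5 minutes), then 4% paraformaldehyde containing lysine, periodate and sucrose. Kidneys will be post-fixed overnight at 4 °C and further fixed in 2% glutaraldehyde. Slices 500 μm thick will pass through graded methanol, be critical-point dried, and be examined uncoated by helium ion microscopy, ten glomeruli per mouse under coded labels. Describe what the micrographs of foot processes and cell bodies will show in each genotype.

Your main concern is whether preparation could perforate membranes that were intact in life. A flow of 10–15 ml/min is roughly a mouse's cardiac output, and saline is less viscous than blood, so with free venous outflow I would not expect destructive pressure. The 50–75 ml rinse is several dozen blood volumes, but five minutes before fixation is short compared with the tens of minutes usually needed for serious ischaemic damage.

Methanol extracts some lipid, and drying shrinks tissue by roughly 10–20%. However, glutaraldehyde has already crosslinked the surface proteins, and critical-point drying avoids surface-tension tearing. Uncoated imaging may reveal occasional tiny pits or cracks, but these would have to be widespread to obscure cell bodies around ten micrometres across or processes a few hundred nanometres wide. That is unlikely, and your littermates will show the background level.

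You should see fine, regularly interdigitating foot processes separated by filtration slits in wild-type mice. Knockouts should show broad, flattened, sheet-like processes with fewer slits, varying in severity among glomeruli. Cell bodies should have essentially continuous surfaces in both genotypes, even if knockout cells are altered in shape. Sparse holes shared by both groups should be read as preparation marks.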